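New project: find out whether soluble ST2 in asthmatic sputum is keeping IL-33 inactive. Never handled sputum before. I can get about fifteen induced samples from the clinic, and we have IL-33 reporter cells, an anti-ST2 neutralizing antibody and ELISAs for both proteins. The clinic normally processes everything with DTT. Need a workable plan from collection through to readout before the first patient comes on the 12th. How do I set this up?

Ask the clinic now to give you sputum before adding DTT, which can damage ST2 and your assay antibodies. Also keep free anti-ST2 off the reporter cells, because it will block their receptor too. I would use it on beads and test whether removing soluble ST2 reduces the sputum's inhibition of IL-33.

1. Before the 12th, get recombinant IL-33, soluble ST2, isotype IgG, coupling beads and an IL-33 neutralizing antibody. Confirm consent and biosafety cover, and rehearse on volunteer sputum.
2. Keep samples on ice and process within two hours in a biosafety cabinet. Pick plugs away from saliva, weigh them and rock in eight volumes of cold PBS for 15 minutes.
3. Spin at 800 g for ten minutes and collect the supernatant. Return the pellet for the clinic's DTT processing and cell counts. Clarify at 10,000 g and freeze single-use aliquots at −80°C.
4. Run both ELISAs with spike recovery checks, including whether ST2 masks IL-33 detection.
5. Incubate aliquots with covalently coupled anti-ST2 or isotype beads for two hours at 4°C. Confirm depletion by ELISA, and test bead-treated buffer on IL-33-stimulated cells to catch antibody leakage.
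6. Add an IL-33 dilution series, roughly 1 to 1,000 pg/ml, wait 30 minutes and apply to reporters overnight at about 10 to 25% supernatant. Include unspiked sputum, anti-IL-33 and viability controls, since other sputum components can activate or kill reporters.

Greater IL-33 sensitivity after depletion, reversed by restoring the original ST2 concentration, shows that sputum ST2 is inhibitory. It does not tell you whether native IL-33 is bound, because a neutralizing antibody may remove or miss existing complexes without releasing their IL-33. For that, pull down with a non-blocking ST2 antibody and measure IL-33 in the eluate, pooling samples if necessary.

Expect little activity in unspiked samples. IL-33 is often scarce and is inactivated by oxidation within hours, so inactivity alone does not implicate ST2.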